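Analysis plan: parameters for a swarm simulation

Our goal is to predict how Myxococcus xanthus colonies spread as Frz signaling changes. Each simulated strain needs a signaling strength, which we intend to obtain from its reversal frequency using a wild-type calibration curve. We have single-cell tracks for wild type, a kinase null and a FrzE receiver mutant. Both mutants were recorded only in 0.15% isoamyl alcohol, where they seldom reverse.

The receiver mutant lacks a brake and was measured only at a plateau dose. That combination can suppress reversals, apparently through over-signaling, so the calibration could assign almost no signal to an overactive strain. The simulation would then predict its response to weaker signaling incorrectly.

Before assigning parameters, we will titrate all strains from zero, checking whether this mutant first exceeds wild type and then collapses. We will also delete its amplifier, FrzZ. If high-dose reversals return, we will assign the receiver mutant high signaling and let modeled reversal frequency fall when signal becomes excessive.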